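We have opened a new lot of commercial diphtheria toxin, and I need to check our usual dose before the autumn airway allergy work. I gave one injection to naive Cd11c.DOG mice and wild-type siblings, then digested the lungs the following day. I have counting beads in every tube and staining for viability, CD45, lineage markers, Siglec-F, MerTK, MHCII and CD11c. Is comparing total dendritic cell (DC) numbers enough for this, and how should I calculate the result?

Yes, total numbers will answer your question. They become misleading when CD11c-directed depletion runs for several days in an inflamed lung. There, CD64+ inflammatory DCs can exceed control levels and make up for the missing conventional DCs. Your mice were naive and were sampled a day after one injection, so the gate should hold mostly conventional DCs, with no inflammatory expansion to obscure their loss.

Gate live, single, CD45+ lineage-negative cells, remove macrophages using Siglec-F and MerTK, and select MHCII+CD11c+ events. Convert these to cells per lung with the beads, allowing for the fraction of the digest you stained. Depletion is 1 − (mean count in Cd11c.DOG mice / mean count in toxin-treated siblings).

Accept the lot if the reduction matches what you normally get under these conditions. If the count barely moves, treat that as poor depletion and check the dilution, storage, injections and genotypes. Your present panel is sufficient for this check. Save subset staining for the autumn experiments, if they involve repeated doses during allergen challenge.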